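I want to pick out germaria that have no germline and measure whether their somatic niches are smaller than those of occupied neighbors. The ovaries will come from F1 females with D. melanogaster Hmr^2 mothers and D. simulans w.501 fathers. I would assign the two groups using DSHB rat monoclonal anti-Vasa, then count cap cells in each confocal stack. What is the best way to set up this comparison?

Start with how you assign the groups. In these hybrids, that monoclonal leaves germ cells unlabeled from the germarium through stage 3, even though later chambers stain. Occupied germaria would land in your empty group and spoil the niche comparison. Use an anti-Vasa that recognizes both species' proteins, confirm it on melanogaster and simulans germaria, and set the microscope on hybrid germaria. Most will still be empty, so dissect enough to collect the occupied minority. Assign the groups from that stain, then compare cap cell counts within each female.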